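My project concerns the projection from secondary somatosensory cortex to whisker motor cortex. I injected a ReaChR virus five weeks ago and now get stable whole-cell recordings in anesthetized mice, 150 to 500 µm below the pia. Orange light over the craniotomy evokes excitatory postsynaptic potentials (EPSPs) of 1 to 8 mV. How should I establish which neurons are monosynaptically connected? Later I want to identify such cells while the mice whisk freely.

Use tetrodotoxin (TTX) alone in a calibration set, then let onset latency classify the cells in whisking mice. The familiar slice protocol includes 4-aminopyridine (4-AP) because TTX eliminates evoked release there. In the intact brain, brightly lit terminals keep releasing transmitter in TTX, whereas indirect responses need spikes and vanish. The reason for the difference is unsettled, but you can leave that convulsant out.

1. Set the light to about 20 mW in a spot about 400 µm across. Give 2 ms pulses, individually and in brief trains, and measure EPSP size and onset. Keep the power up, since weak light can make direct responses late.

2. Cover the exposed cortex with 1 mM TTX. The unit really is millimolar. The minimum effective dose is unknown, and lower ones might spare deep neurons that relay the signal. Continue when current injection can no longer make your cell fire.

3. Deliver the same pulses. Call the cell connected if its EPSP remains. Otherwise report no detectable direct input, since a weak connection could escape the test.

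4. In several cells, finish with topical 20 mM NBQX and 30 mM AP5, which should eliminate a synaptic response. Examine motor cortex histologically for ReaChR-positive cell bodies, which could imitate the projection.

5. Once you have around 15 cells, plot their pre-drug latencies by TTX outcome and place the boundary where it separates them best. Direct EPSPs should start within roughly 5 ms.

6. Use that boundary in awake recordings with unchanged illumination and no drugs. If the distributions overlap much, stay with TTX.

Only a few pathways have been checked this way. If possible, verify that you recover the preference of primary whisker somatosensory input for superficial motor cortex. Calibrate again if you go deeper, reduce the light or get weaker expression. Should an established direct input disappear in TTX, check light delivery and expression first, and consider 4-AP only afterward.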